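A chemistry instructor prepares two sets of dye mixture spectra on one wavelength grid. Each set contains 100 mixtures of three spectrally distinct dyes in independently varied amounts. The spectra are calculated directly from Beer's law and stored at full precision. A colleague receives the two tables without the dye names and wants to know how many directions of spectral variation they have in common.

Measured spectra follow Xᵢ = AᵢSᵢᵀ + Eᵢ, where Aᵢ holds concentrations, Sᵢ holds pure spectra and Eᵢ is noise. The noise tilts each PCA differently, so shared components can miss .95 congruence under any rotation. That is what motivates a joint fit with loadings constrained to be equal.

These spectra were calculated, so Eᵢ = 0. After column centering, each table has rank three, and its three principal axes span exactly the space of Sᵢ. Separate PCAs therefore suffice.

Leave the wavelengths unscaled and collect each table's orthonormal axes in Pᵢ. Any unit direction in the first space is P₁u, and any in the second is P₂v, for unit vectors u and v. Their congruence is uᵀP₁ᵀP₂v. The singular value decomposition P₁ᵀP₂ = UDVᵀ maximizes this quantity, so rotate to P₁U and P₂V and read the congruences from the diagonal of D.

A shared direction lies in both spaces and must give 1, apart from rounding. Count those values. Others above .95 indicate close resemblance, and a value of .89 shows that the paired directions really differ.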